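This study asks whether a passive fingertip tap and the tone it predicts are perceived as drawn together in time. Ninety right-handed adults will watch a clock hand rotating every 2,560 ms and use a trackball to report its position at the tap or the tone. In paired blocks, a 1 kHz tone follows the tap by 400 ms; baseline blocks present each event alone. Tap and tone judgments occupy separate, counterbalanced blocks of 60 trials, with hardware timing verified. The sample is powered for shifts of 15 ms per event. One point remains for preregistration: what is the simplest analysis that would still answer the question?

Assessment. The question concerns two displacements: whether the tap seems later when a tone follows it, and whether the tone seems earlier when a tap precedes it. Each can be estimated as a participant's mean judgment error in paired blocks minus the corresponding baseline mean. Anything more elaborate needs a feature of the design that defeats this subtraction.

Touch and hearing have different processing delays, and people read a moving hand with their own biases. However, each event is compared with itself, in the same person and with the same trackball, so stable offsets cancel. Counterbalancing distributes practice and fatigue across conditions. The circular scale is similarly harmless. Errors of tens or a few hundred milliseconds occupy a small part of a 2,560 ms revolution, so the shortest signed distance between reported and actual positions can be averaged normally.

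Subtraction does fail, however, for any response error that arises only when both events are present. Is there one large enough to matter? The target shift of 15 ms is under 4% of the 400 ms delay. A participant who perceived everything exactly as at baseline, but gave the other event's position on two or three of 60 trials, would show a later tap and an earlier tone of about that size. Blocking the judgments should make such confusion uncommon, yet nothing establishes that it will be rarer than this. A t test on means would risk calling it perceptual attraction.

What distinguishes confusion is where individual responses fall: mostly in the baseline distribution, with a small group centred on the other event. Those responses must be retained, since discarding them could also discard real attraction that occurs on only some trials.

The preregistration will specify a per-person AIC comparison of a null model, a wrong-event mixture and a causal-inference model of binding, with sensory means and variances fixed from baseline. Simulations at this delay and trial count will check that the models can be told apart. The report will give the estimated confusion rate and the number of people favouring each model. Attraction will be called perceptual only if the binding model is supported and the inward shifts survive exclusion of those best described by confusion.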